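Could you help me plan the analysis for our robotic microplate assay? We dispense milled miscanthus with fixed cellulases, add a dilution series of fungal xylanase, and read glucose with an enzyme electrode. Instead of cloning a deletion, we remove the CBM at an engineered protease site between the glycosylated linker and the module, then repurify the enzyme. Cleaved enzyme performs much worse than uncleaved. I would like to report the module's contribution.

Your cleavage leaves a glycosylated linker attached, which can itself impair biomass hydrolysis and inflate the module's apparent contribution. Results vary among labs, so test this by also producing the bare catalytic domain in the same host. End it a few residues beyond its last helix, since tighter cuts may destabilize it, and confirm stability. Find the molar doses of all three giving equal glucose at one time. Bare divided by uncleaved gives the net module-plus-linker benefit. Cleaved divided by bare gives the linker's effect. Report both, leading with the former if the latter clearly exceeds one.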